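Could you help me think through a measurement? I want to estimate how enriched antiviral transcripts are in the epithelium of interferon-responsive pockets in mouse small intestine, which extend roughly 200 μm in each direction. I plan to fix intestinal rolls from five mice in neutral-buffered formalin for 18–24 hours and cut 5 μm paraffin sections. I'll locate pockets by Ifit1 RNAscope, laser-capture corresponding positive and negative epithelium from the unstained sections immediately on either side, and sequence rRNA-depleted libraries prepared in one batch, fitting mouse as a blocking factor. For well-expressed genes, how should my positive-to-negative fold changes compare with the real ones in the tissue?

Your estimate depends on capturing the right cells and on measuring both samples in the same way. Since you are marking one section and cutting its neighbours, I would first ask whether the pocket will still be there. Each neighbour is only 5 μm away, less than one epithelial cell's width and about 2.5% of the pocket's 200 μm reach. The same villi and crypts will be recognisable, and the boundary will barely move. Even if 5% of a positive capture were negative epithelium, a true tenfold enrichment would read as about 9.5-fold.

Formalin will fragment the RNA and reduce yield, but each pair shares the same fixation and processing, so transcript-specific losses should largely cancel in the ratio. Ribosomal depletion suits fragmented RNA, and blocking on mouse removes baseline differences between animals.

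For well-expressed genes, your fold changes should therefore closely match the real average differences between pocket and non-pocket epithelium, in both direction and size, within ordinary sampling error.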